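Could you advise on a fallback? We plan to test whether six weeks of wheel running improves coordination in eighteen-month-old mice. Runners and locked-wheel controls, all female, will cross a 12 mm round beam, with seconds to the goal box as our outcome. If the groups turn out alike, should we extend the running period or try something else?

Your outcome says that the animal arrived, but leaves open what got it there. Where a second mechanism can sustain a signal, the first can come or go almost unnoticed. Plant biologists see this when they replace an immune receptor's recognition domain: the old pathogen protein no longer triggers a response, yet still associates through the rest of the receptor, so a successful change looks unsuccessful.

Your treatment could be dismissed in the same way. If runners walk while controls crawl equally fast, a real benefit vanishes from the times. Mildly impaired mice can do this, though experience varies between labs, and I can only suspect it in aged animals.

Before adding weeks, film three crossings each at 12, 10, 8 and 6 mm, after confirming that this range suits old mice. The benefit might surface only at middle widths or the narrowest. Have a blinded colleague call each trial a walk, crawl or fail, and compare the proportion walked per mouse, checking that weight or weakness doesn't explain it. Then split slips and times by style, and see whether crawling actually costs your mice any time.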